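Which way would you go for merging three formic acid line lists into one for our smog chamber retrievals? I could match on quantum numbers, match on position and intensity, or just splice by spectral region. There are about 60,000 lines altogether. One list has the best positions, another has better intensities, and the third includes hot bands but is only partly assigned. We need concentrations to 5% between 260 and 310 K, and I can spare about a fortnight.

I'd match on quantum numbers after a quick check of the labels, using position and intensity for the leftovers. Formic acid is too congested for proximity matching alone.

1. Spend two days trimming to your retrieval windows and standardising labels, units, isotopic abundance and reference temperature. Pair unambiguous lines by lower-state assignment, position and relative intensity, then compare upper labels, since a wrong upper J would mispair or duplicate a good line. They'll probably agree. If not, keep the label whose level matches lower-state energy plus wavenumber.
2. Allow three days to join the best positions to the better intensities. Check the absolute scale, since HITRAN's 1105 cm⁻¹ band intensities roughly doubled in the 2008 edition.
3. Take four days to add the hot bands, rescaling the third list using shared lines and removing duplicates. Give unassigned hot lines a flagged lower-state energy near 800 cm⁻¹. An error of 300 cm⁻¹ changes their intensity by about 20% at 260 K, but they carry only around a tenth of the absorption.
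4. Use the remainder to test against a measured reference such as PNNL and your own spectra at both temperature extremes. Keep samples dilute to limit dimer formation.

Watch for double counting: if the better intensities were scaled to a whole-band measurement, they may already include the hot-band contribution. Use a partition function that includes vibration, too.

Splicing is better only if each list wins in a separate region. At around 0.5 cm⁻¹ resolution or coarser, I'd skip the merge and use measured cross sections, provided they cover your temperatures. Either way, absolute intensity uncertainty could take most of your 5%.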